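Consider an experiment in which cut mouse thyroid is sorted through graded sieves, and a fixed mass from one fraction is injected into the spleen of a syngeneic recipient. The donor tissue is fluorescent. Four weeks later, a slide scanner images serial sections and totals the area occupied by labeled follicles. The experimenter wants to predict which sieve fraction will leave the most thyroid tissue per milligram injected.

Scanned area reflects tissue that survives both cutting and hypoxia. Splenic reperfusion takes only about two days, so choosing fine fractions for oxygenation probably gains little. Cutting a cube of width d damages each face to depth t, leaving (1 − 2t/d)³ intact. Assuming t = 0.05 mm, that is 13% at 0.2 mm but 63% at 0.7 mm. Therefore, select the largest safe fraction, about 0.7 mm, which deforms through a 20G needle's 0.6 mm bore. This model is untested and laboratories' findings conflict, so compare fractions yourself at equal mass.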